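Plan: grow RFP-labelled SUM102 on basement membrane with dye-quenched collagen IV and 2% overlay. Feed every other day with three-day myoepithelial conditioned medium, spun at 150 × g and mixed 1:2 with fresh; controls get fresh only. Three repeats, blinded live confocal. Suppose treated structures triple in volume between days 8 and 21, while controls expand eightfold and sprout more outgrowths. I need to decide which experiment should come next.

Let's first ask whether we could just be killing the cells with used medium. Treated structures triple over thirteen days, which is about 1.6 volume doublings against three in controls. Death would have to cancel nearly half the control growth rate to explain that. Some extra death is possible, but sustained poisoning should leave fragmenting structures and RFP debris, which we would see by live confocal. Continued expansion with fewer outgrowths fits restrained growth better.

Could we be starving them instead? Two thirds of each feed is fresh, and we replace it every other day. Even if the myoepithelial cells exhausted a nutrient completely, we would still supply about two thirds of the control amount, and waste is diluted threefold. That is unlikely to halve the growth rate.

So our working reading is that myoepithelial cells release something that restrains growth and probably invasive outgrowth, and our next experiment should identify it. We can profile the conditioned medium against fresh medium by antibody array or proteomics, including protease inhibitors such as PAI-1 and the TIMPs. Then we deplete or neutralise the leading candidates and add them back, measuring volume, outgrowths and collagen IV cleavage per unit volume. A live/dead stain can accompany that work without delaying it.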